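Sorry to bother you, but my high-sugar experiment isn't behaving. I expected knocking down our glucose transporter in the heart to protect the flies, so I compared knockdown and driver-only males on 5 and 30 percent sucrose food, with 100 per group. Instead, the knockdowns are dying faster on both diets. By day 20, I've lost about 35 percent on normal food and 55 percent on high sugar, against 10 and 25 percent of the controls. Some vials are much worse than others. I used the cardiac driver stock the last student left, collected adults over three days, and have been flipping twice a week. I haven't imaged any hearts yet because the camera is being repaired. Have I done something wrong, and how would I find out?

Not necessarily. The heart may need this transporter on either diet, but the uneven vials and single control leave other explanations open. I'd check these in order:

1. Vial conditions probably explain the patchiness. Plot deaths by vial, food batch and collection date, and look for slime, cracks or stuck flies. Flip every two days, with 20 males per vial, laid on its side. Your three-day collection is fine.
2. Genetic background or the RNAi insertion could explain the overall gap. Add RNAi-only flies and the driver crossed to a control hairpin from the same library. If the controls disagree, backcross for six generations.
3. The driver may be mislabelled or act elsewhere. Cross it to UAS-GFP and inspect larvae and adults. Hand drivers also hit pericardial nephrocytes and wing hearts and can label gut muscle, so compare with tinC-GAL4. If your knockdowns have blistered or torn wings, which may trap them in food, repeat with all groups' wings clipped on the day they emerge.
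4. Knockdown may damage the developing heart. Add tub-GAL80ts, rear at 18°C, and shift adults and their controls to 29°C.

Today, replot without the worst vials as a diagnostic and set up the GFP cross. A gap that vanishes points to husbandry. If it persists and repeats with a second hairpin and driver, believe it.

Keep this cohort going, since it can still show whether knockdown changes the sugar penalty. Meanwhile, phalloidin staining on a shared confocal will reveal structural heart damage.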